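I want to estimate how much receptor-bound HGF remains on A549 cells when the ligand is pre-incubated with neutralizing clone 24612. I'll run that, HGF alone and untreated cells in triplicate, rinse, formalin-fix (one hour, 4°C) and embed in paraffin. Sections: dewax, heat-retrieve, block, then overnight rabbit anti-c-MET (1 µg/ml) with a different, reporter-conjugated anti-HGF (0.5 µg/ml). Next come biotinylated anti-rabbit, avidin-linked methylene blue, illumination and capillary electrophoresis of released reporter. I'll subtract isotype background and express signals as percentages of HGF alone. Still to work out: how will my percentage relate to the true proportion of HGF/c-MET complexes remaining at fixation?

Consider what an HGF molecule goes through. During pre-incubation it is either captured by 24612 or stays free. Captured ligand that cannot bind c-MET mostly leaves in the rinse, while free ligand binds and becomes the material you measure. Could the neutralizer instead hide receptor-bound HGF from your detection antibody? That would require much of the bound HGF to carry an antibody that prevents binding, and for that antibody to keep obstructing a different one after embedding and heat retrieval. Both together are unlikely, so masking should be minor.

The bound molecule then faces the rinse and an hour in cold formalin. Crosslinking is slow at 4°C, so some complexes may be lost then or during processing. However, binding is tight, cold largely stops trafficking, and a complex should have about the same chance of surviving in either arm. Even substantial loss cancels in your ratio unless it differs between arms, which matched handling makes unlikely. Complexes internalized earlier can still be detected in sections, so your measure includes them.

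Your percentage should therefore track the true proportion at fixation approximately, with no strong reason to expect a large bias, provided the peaks lie in the linear range. Check the untreated signal after isotype subtraction. If it is appreciable, report 100 × (neutralized − untreated)/(HGF alone − untreated) for complexes due to added ligand. Values near that baseline are best described as at or below detection, since they cannot establish complete blockade.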